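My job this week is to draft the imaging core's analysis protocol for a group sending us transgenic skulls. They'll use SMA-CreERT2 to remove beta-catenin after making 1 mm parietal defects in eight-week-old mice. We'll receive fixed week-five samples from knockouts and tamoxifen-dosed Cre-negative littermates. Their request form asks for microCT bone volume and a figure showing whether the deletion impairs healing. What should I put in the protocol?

I need to match the measurement to the cells they're altering. Their driver labels the outer surface and leading edge, with very little dural labeling. Yet I should expect around 60% of the new bone on the dural side. A single scan volume could miss a loss at the other two sites, and my figure would then be read as showing normal healing.

I'll add histology after the scan, and tell them now to leave both faces of the skull undisturbed at dissection. We'll decalcify, take 10 μm sagittal sections at the middle of the hole, and stain with hematoxylin and eosin.

Our analyst will find the original bone using its cement line, staining and collagen orientation. New bone then goes into three annotation layers: outside the old outer cortex, extending from the cut edge, and below the old inner cortex. I mustn't crop the images to the hole, or we'll lose surface growth.

The figure will have one genotype comparison per site, with outer and edge areas agreed in advance as primary.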